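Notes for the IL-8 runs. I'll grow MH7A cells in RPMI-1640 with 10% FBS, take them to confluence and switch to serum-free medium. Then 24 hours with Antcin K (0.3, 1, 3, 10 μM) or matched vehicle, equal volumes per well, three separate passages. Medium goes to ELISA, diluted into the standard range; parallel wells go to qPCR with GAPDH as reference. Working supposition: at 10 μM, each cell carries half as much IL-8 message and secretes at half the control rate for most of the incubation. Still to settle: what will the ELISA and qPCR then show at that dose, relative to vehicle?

I'll follow the message first. It is extracted, reverse transcribed and measured against GAPDH, so cell number and RNA recovery largely cancel. Half as much IL-8 message per cell should delay its Cq by about one cycle relative to the reference, assuming efficient amplification and steady GAPDH.

The protein is secreted and accumulates in the medium, so the ELISA reads the sum over 24 hours. The switch to serum-free medium removes earlier IL-8, and whatever is released before the drug takes effect will be similar in both groups. If suppression covers, say, 20 of the 24 hours at otherwise steady secretion, I get roughly 58% of control. Some IL-8 could stay on cell-surface heparan sulfate, stick to plastic or be taken up again, but it is a fairly stable chemokine, and similar fractional losses in both groups cancel. Equal volumes and correction for dilution preserve the ratio through to the final number.

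Could Antcin K be damaging the cells? Losing many would push the ELISA below half, because fewer cells would be secreting, while normalized qPCR would change little. It would take a loss of around 40% to turn 0.5 into 0.3. Nothing here suggests that at 10 μM, and confluent, serum-free cultures leave little room for differences in growth. The supposed reduction is also per cell, so it does not depend on cell loss. A parallel viability reading would support calling the effect anti-inflammatory, but I have no reason to alter the prediction.

At 10 μM, I expect the ELISA to show about half the vehicle concentration, roughly 50 to 60% allowing for onset. The qPCR should show relative IL-8 expression of about 0.5, a ΔΔCq of about +1.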